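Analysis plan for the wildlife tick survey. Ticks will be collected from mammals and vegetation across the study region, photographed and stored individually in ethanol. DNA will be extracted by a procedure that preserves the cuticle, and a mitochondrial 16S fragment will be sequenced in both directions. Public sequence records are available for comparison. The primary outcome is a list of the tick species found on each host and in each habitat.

References will be audited before any specimen is named, because even a perfect match to a complete mitogenome can mislead. The 16S region of JN248424.2, labelled *Ixodes ricinus*, matches *I. acuminatus*, and no identity cutoff excludes such a hit.

We will list plausible species and synonyms, record coverage for each marker, and obtain several independent sequences per species, sequencing identified vouchers where necessary. An unrepresented species cannot supply a competing hit.

References and queries will be aligned over the exact amplicon, and a bootstrapped maximum-likelihood tree will be built per marker. Records falling outside their named species will be withheld pending verification, since they may be errors or real lineages. Cutoffs will lie between verified within-species and between-species distances, calculated as differing sites divided by compared sites.

Assignment will require agreement with other records of that name, morphology and COI. Conflicts will prompt reference and contamination checks, and unresolved vouchers will keep provisional names. Suspected hybrids will require nuclear markers. Known specimens excluded from the database will be used to test it.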